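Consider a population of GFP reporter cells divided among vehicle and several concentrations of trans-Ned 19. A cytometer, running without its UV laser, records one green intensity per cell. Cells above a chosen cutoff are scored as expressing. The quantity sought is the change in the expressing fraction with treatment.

Using the vehicle cutoff throughout can report induction where none occurred, because the compound can add green fluorescence even under these conditions.

Suppose a fraction p expresses GFP and clears that cutoff. Of the remaining 1 − p, background lifts a fraction f over it. We therefore count q = p + f(1 − p). If loading increases with concentration, q increases in every replicate without any change in p.

Comparisons thus require holding the false-positive rate constant. Load GFP-negative cells with each concentration, matching handling and acquisition, and score reporters against the 99.5th percentile of their same-dose negatives. This fixes the rate near 0.005.

To verify, measure f in treated negatives at the vehicle cutoff and solve for p = (q − f)/(1 − f), which should roughly agree. Since the added light also reaches expressing cells, subtract same-dose negative medians from linear intensities.

The supporting evidence is narrow, so test your instrument. Negatives that never shift justify a common cutoff. Corroborate remaining effects with another assay and antagonist, and monitor proliferation.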